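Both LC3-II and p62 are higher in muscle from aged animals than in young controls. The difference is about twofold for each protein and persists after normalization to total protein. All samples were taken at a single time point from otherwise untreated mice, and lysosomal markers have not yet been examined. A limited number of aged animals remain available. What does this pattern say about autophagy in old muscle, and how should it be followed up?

The pattern most likely reflects reduced autophagosome clearance, but it does not prove it. Increased production can look the same, particularly because stress induces p62 transcription. I would use stored tissue first and save the remaining animals for a flux experiment.

1. Measure Sqstm1 and Map1lc3b mRNA. Unchanged transcripts favor impaired degradation, while increases suggest that synthesis contributes.

2. Blot for LAMP1, precursor and mature cathepsin D, and ubiquitinated proteins. Examine p62 in both soluble and insoluble fractions, since mild lysis leaves aggregates in the pellet. More LAMP1 alone does not mean better lysosomal function.

3. Give young and aged mice saline or colchicine at 0.4 mg/kg/day IP for two days, harvesting on day three with matched feeding and time of day. Aim for five or six per group and monitor the old animals closely. Pilot this in young fed mice first, since colchicine usually raises their LC3-II but does not in every lab. If it fails, do not raise the dose, as 0.6 mg/kg can be lethal. An approved fast during treatment may help, but it measures induced flux and old mice may not tolerate it.

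4. Compare the absolute colchicine-induced rise in LC3-II by testing the age by treatment interaction, since fold changes mislead when baselines differ. A smaller rise in old muscle supports reduced flux, while an equal or larger one suggests preserved or increased turnover.

If animals are too few for that design or the pilot stays flat, incubate paired EDL muscles ex vivo with and without lysosomal inhibitors, making each mouse its own control. Either way, freeze several muscles and keep one for sections, because p62 staining will show whether accumulation is widespread or confined to a few damaged fibers.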